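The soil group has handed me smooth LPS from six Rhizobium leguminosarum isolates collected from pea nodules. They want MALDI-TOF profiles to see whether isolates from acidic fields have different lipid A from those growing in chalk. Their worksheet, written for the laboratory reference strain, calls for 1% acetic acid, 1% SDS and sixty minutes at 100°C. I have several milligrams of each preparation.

These spectra arise only from lipid A that acid has cut away from the core. Whatever stays attached goes almost unseen, so a poorly cleaved isolate could give me a handsome but unrepresentative profile. Success with the reference does not settle matters for its relatives, which might need around four times the acid, detergent and heating. I have no evidence about how often rhizobia resist, so I will test them.

I will pilot the worksheet on all six beside the reference. On silver-stained SDS-PAGE, each digest gets compared with an equal untreated load and a one-tenth load. I want its ladder fainter than the one-tenth lane, meaning roughly 90% cleavage or more.

Any isolate that fails moves to 2% acid and 2% SDS, then 4% of each, with hourly samples over four hours. Its bulk preparation gets the gentlest treatment that clears the ladder. I will verify that profile on freshly prepared LPS boiled in 1 M acetic acid for 1.5 to 4 hours.

The reference also gets the harsher treatment, so that I can recognize acid damage before blaming soil type.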